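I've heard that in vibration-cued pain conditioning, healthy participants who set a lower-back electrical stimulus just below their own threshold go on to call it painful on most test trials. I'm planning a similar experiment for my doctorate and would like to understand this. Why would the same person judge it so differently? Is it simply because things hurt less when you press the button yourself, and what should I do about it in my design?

The effect is real, but its cause is unsettled. Expect about three quarters of test trials to be called painful, even if people calibrate five pulses to −5 on a −50 to +50 scale, receive only three at test, and recalibrate between blocks. Average ratings land just five or so points above the threshold at zero, which is enough to tip many yes-or-no answers.

Your suggestion is one possibility: controlling and anticipating a stimulus may make it hurt less. Another is that the test context raises ratings regardless of who chose the current, through sensitization, learning that spreads to both cues, or a shift in how people use the scale. Control, predictability, task, cues and neighbouring trials all change together between calibration and test, so the overshoot cannot single one out.

Laser stimuli calibrated by staircase give fewer painful reports at threshold, but there both the stimulus and the calibration differ. To isolate the role of the calibration method, you would run self-adjustment and a staircase side by side with the same stimulus.

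You can build a good experiment without resolving the cause:

1. Try out your final test train in the real task, with the computer presenting it among painful and non-painful conditioning trials.
2. Count the share called painful, averaged over the two cues. You want about 50%.
3. Count again after each recalibration, because the currents people choose roughly double during a session.
4. If the share is too high, the first things to try are two pulses or a target of −10. Pilot again to find out whether the change is enough.
5. If you lower the target, check that your painful conditioning train still hurts, since seven pulses are only mildly painful on average at −5.
6. Present the same test train with both cues and measure conditioning as the difference within each person.

Begin collecting data when the realistic pilot stays near half throughout.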